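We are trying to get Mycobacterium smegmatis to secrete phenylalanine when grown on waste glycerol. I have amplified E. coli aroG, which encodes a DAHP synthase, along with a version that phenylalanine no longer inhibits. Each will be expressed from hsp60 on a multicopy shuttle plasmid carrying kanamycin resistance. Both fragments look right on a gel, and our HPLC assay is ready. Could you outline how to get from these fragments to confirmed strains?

Most people would build both plasmids in DH5α and transfer the minipreps afterward. That should suit the normal gene, but it might never deliver your variant. E. coli recognizes hsp60, so it would have to tolerate an uncontrolled biosynthetic enzyme made from many gene copies. Feedback-resistant TrpE can fail entirely at this stage, apparently through toxicity, and rich medium is no dependable defense. The evidence is limited and extending it to AroG is an inference, so this plan includes a check.

1. Have electrocompetent M. smegmatis ready before ligating, since most of the variant ligation will go directly into it. This choice matters most.
2. Cut the vector with two enzymes that leave incompatible ends, or dephosphorylate it, to limit empty clones.
3. Ligate the inserts, include a vector-only reaction, and desalt into water.
4. Pulse in a 0.2 cm cuvette, starting with 2.5 kV, 25 µF and 1,000 Ω. After recovery in broth, spread all the cells on 25 µg/mL kanamycin, because ligations transform far less well than minipreps. Incubate for three to five days.
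5. Meanwhile, try a little of each ligation in DH5α. Getting only the normal allele points to selection against the variant, and further picking is unlikely to help. Sequence any rare variant clone completely, as it may be inactive.
6. Test mycobacterial colonies by PCR with one vector primer and one insert primer. Screen more of them if the vector-only plate is crowded.
7. Amplify the promoter and complete gene from positives, then digest and sequence the products. Moving the plasmid back to E. coli would expose it to the selection you just avoided.
8. Compare variant, normal and empty-vector strains by HPLC in medium without aromatic amino acids.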